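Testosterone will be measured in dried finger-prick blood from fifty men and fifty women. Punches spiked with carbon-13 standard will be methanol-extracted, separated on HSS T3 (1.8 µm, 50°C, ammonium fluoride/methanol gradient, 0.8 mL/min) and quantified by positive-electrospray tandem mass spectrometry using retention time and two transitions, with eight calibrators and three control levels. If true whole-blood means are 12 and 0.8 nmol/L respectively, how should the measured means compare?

The detector responds to ions with testosterone's precursor and fragment masses at its retention time, and concentration comes from their area relative to the carbon-13 standard. In a sample without testosterone, only a co-eluting compound giving those fragments, or background contamination, would produce a peak.

Related steroids are the obvious candidates. DHEA and epitestosterone share testosterone's mass, while androstenedione can contribute a small isotope signal. An extra 0.8 nmol/L of apparent testosterone would double the female mean and nearly halve the sex ratio, so the concern matters mainly in women. However, these steroids normally separate from testosterone on an efficient reversed-phase gradient such as this one. DHEA also responds much more weakly in testosterone's transitions, and its abundant sulfate elutes separately. A substantial interferent would have to match both retention time and the ratio of the two transitions, which is unlikely.

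Blood and paper components could instead hide signal by suppressing ionisation. The carbon-13 standard co-elutes with testosterone and experiences the same suppression, so the ratio is preserved as long as enough signal remains. Assuming roughly 10 µL of blood in the punches, the female mean corresponds to about 2 pg. That is small but measurable on a sensitive instrument, particularly with ammonium fluoride, although the lowest female samples will be less precise.

Haematocrit can affect blood volume per punch and extraction, which a standard added to the punches does not fully correct. The usual difference between men and women might shift their relative results by roughly 5–10%, which is minor beside a fifteenfold difference. Since the stated concentrations are already for whole blood, no serum conversion applies.

With the usual blood-spot calibrators, the measured means should be close to 12 nmol/L in men and 0.8 nmol/L in women, making the male mean about fifteen times higher.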